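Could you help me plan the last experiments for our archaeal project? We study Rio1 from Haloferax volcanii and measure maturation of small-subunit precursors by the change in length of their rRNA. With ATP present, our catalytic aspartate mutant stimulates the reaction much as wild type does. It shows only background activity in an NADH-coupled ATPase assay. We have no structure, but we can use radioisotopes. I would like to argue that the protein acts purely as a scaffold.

Your coupled assay sees only ADP that leaves the enzyme. A mutant that splits one ATP and holds on would look inactive while possibly doing everything one precursor needs. The corresponding human mutant appears to trap its products, but that is a structural inference, and yours needs its own test.

Make that test your priority. Mix excess mutant-particle complex with alpha-labelled ATP, denature at intervals and measure ADP/(ADP + ATP) by thin-layer chromatography. Run wild type and particles alone alongside. ADP above the particle background would undermine the scaffold argument.

Next, isolate unprocessed precursors without using the mutant as bait. Give each protein buffer, 1 mM ATP or 1 mM AMP-PNP for an hour, and compare mature/(mature + precursor) with buffer. AMP-PNP stimulation would suggest that binding is enough. A negative result could just reflect poor mimicry.

Finally, reisolate the particles and measure Rio1 against a core ribosomal protein, looking for mutant stuck on finished subunits.

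Until then, claim only that the mutant supports maturation and that repeated turnover appears unnecessary.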